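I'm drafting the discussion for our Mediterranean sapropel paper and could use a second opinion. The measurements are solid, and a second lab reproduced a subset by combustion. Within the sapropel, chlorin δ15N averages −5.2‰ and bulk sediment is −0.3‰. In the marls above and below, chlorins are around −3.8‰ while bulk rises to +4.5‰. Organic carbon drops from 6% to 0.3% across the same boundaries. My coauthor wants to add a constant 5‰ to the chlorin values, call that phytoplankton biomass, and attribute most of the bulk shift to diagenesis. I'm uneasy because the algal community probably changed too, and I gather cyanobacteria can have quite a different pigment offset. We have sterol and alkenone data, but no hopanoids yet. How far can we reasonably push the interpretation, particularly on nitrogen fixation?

Your coauthor is probably right about diagenesis, but I'd present fixation as supported without quantifying it. In decreasing order of confidence, I would argue the following.

1. The sapropel bulk signal looks well preserved. Its offset from chlorins is 4.9‰, typical of eukaryotic algae.

2. Most of the bulk shift probably isn't a surface signal. Chlorins move 1.4‰ against 4.8‰ in bulk, leaving 3.4‰. Cyanobacterial offsets in culture are generally smaller or reversed, so they can't readily explain the marls' 8.3‰. Oxic alteration can, although clay-bound ammonium may also matter at 0.3% carbon. Measuring N and δ15N after hypobromite treatment would test that.

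3. Biomass was light throughout, about −0.2‰ in the sapropel and +1.2‰ in the marls. That fits a contribution from fixation in both, though incomplete nitrate use, ammonium uptake and atmospheric deposition need discussing.

4. Increased fixation during sapropel deposition is tentative. Show the calculation with offsets of 4 to 6‰, since a community change within that range could erase the 1.4‰ difference.

I wouldn't claim cyanobacterial dominance. Algae can inherit newly fixed nitrogen through recycling, so the argument doesn't require it. Use the sterols and alkenones to see whether chlorin δ15N tracks algal turnover, which would strengthen your concern. I wouldn't hold the paper for hopanoids, as even 2-methylhopanoids aren't specific to cyanobacteria. Heterocyst glycolipids would be more direct evidence, though they miss Trichodesmium.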